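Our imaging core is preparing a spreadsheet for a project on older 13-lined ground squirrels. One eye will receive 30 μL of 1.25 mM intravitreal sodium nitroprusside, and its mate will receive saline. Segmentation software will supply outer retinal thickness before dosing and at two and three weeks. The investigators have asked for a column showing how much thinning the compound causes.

Define each eye's loss as Y = 1 − later thickness/its own predose thickness, averaged over several registered sites to capture patchy lesions.

Injection and elapsed time contribute a background loss, b. The dosed eye adds a drug effect, s, giving Y(dosed) = b + s. At this concentration, nitroprusside can also harm the other retina by an amount m, giving Y(mate) = b + m.

The tempting column, Y(dosed) − Y(mate), therefore equals s − m. It reads zero whenever the eyes are equally injured, however badly.

Isolating s requires animals in which Y = b. Ask the investigators to randomize squirrels of comparable age, in the same season, to saline in both eyes. Average each control's eyes into one value, then calculate

s = mean Y(dosed) − mean Y(control)

m = mean Y(mate) − mean Y(control).

Report both, along with masked counts of eyes showing outer band lesions. Support for injury to the mate is still preliminary, so m must come from these scans and should never be entered as a constant.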